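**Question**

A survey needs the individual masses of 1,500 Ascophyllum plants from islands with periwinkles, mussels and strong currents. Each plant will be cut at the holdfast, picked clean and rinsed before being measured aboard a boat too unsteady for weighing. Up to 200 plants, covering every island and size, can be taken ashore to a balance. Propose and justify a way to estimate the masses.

**Model answer**

Plant shape might differ among islands, but the weighed sample covers them all, so this can be tested.

Mass must be inferred from outer size, which overstates it whenever foreign matter adds bulk. In permanent plots, mussels enlarge the canopy's girth, and undoing their threads damages plants needed the next year. Those problems require animals still in the bundle, or a plant that must survive. These plants are harvested and cleaned before measurement, so neither applies.

The standard, more precise predictor is therefore right. Gather each plant's shoots, record length and maximum circumference, and calculate length times circumference squared. Regress log mass on the log of this for the 200 weighed plants, pool islands if their fits agree, and predict the rest with a back-transformation correction.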